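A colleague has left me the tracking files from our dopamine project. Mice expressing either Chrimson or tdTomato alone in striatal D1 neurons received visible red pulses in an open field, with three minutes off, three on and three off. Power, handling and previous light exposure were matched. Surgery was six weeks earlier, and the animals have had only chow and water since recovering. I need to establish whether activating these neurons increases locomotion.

The mice may see the pulses, so I want to be sure these controls represent the response to light alone. They would fall short if the Chrimson mice had been tested under a sedating antagonist and the controls only without it. Such a drug can change the response to illumination, making a nonspecific rise look like stimulation that survived blockade.

These animals have had nothing but chow and water. Both groups met the same light in the same state, so the standard comparison is valid.

For each mouse I will subtract baseline distance per minute from light-on distance per minute. I will then subtract the tdTomato group's mean change from the Chrimson group's mean change and report that difference with a Welch confidence interval. Plotting the final off period will show whether activity returns to baseline.

If the difference is reliably positive, I will conclude that activating these neurons increases locomotion. The files already contain everything that this claim requires, so I can start this afternoon.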